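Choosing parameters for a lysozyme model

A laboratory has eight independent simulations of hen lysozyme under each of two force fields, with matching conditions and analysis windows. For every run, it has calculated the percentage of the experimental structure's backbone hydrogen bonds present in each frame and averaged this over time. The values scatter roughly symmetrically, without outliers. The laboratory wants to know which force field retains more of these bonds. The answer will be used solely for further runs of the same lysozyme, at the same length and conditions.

The appropriate error bar depends on how far the conclusion must reach. When force fields are ranked for proteins in general, repeats of one molecule understate the uncertainty, because the advantage can shrink or reverse in another molecule. Such rankings require many proteins, several metrics and a mixed-effects model.

Here the conclusion concerns only lysozyme, so variation between proteins does not enter. Nor must the trajectories be merged before scoring, as they would be for NOE violations, which depend nonlinearly on distance. Hydrogen-bond occupancy is a plain average, and equal-length runs give the same mean whether they are combined first or last.

The ordinary two-sample comparison is therefore correct. Treat each run as one observation, and calculate the mean m and standard deviation s for each force field. The difference m₁ − m₂ has standard error SE = √(s₁²/8 + s₂²/8). Apply Welch's test with t = (m₁ − m₂)/SE, and give the difference with its 95% confidence interval. State that it describes hydrogen-bond retention in lysozyme over this window, and note whether either force field was used to refine the reference structure.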